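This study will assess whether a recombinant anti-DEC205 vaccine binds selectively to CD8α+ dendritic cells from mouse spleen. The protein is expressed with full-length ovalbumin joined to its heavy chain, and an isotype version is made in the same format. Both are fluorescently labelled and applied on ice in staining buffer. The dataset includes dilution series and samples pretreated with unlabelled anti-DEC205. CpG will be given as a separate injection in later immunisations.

The primary analysis will compare the targeted protein directly with its isotype counterpart in each dendritic cell subset, at a shared subsaturating concentration. We will gate live single cells, subtract each subset's unstained median fluorescence and account for any difference in dye labelling. The targeted minus isotype difference will then be compared between CD8α+ and CD8α− cells, paired within each mouse.

Receptor dependence will be expressed as (unblocked − blocked)/(unblocked − background). Preferential CD8α+ staining, nearly complete blockade and an isotype signal close to background will be accepted as selective targeting.

That reading can fail when an antibody carries a chemically coupled minimal epitope or phosphorothioate oligonucleotide, because these can bind cells regardless of the receptor. Here the antigen is a full-length genetic fusion, and CpG is absent from the staining reagent. The existing controls are therefore sufficient, and no cargo competition or redesign is planned.

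We will report values for individual animals and confidence intervals for the paired differences. Conclusions will cover binding, with T-cell priming measured in the later immunisations.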